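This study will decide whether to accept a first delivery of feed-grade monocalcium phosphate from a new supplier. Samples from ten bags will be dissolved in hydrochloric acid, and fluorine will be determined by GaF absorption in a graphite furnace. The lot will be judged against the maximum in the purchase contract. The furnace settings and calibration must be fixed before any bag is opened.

We will vaporize at about 1300 °C. Heating this mineral to 1600 °C would add no sensitivity and could distort the verdict: in simple 0.1 mg/L fluoride solutions, it magnifies phosphate's positive error and produces a roughly 20% shortfall with otherwise innocuous calcium at 200 mg/L. Our loads may behave differently, so recovery checks will add each separately.

Because interference is only reduced, we will dilute toward 0.1 mg/L fluoride, cover residual sensitivity changes by standard addition, and screen spectra for overlap. The delivery will be accepted if results obtained this way meet the contract.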